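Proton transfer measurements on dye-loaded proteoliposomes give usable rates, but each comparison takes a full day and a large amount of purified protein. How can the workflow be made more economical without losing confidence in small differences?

I would move to small, paired comparisons and spend the savings on independent reconstitutions. Variation between preparations usually limits confidence more than measurement noise does, so extra traces from one large batch buy little. Check this first in your existing data by comparing the scatter between repeat traces, between reconstitutions and between days.

Split one lipid preparation and one protein batch across the conditions, reconstitute them side by side, and measure in random order with protein-free liposomes and a standard reference. Where the variable can be added afterwards, as with an inhibitor, split a single reconstitution. Analyse the rate ratio within each pair, counting pairs as your replicates. For 80% power at the 5% level, you need about ten pairs to detect a difference equal to the standard deviation of the paired differences, and four or five for one twice that size. Fix the number beforehand.

Then scale down to reconstitutions of 50 to 100 microlitres, with spin desalting columns and a microcuvette. Keep the ratios of protein, lipid, detergent and adsorbent beads unchanged, since they affect incorporation. A dilution series will show how little sample still gives the same rate. For kinetics over tens of seconds, a plate reader with injectors is the most economical option, while subsecond transport needs stopped flow, where priming often wastes more than the shots use. Reversible, light-triggered measurements let you average repeatedly on one aliquot.

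To save time, prepare lipid films in batches and freeze single-use protein aliquots if activity survives thawing. Fit traces globally, sharing only parameters that really are common. Measure incorporated protein in each preparation too, because a 10% difference in recovery can look like a 10% difference in activity.

Before switching, run the old and new formats together on a known small change, such as partial inhibition. If the small preparations scatter more, keep the larger reconstitution and shrink only the assay.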